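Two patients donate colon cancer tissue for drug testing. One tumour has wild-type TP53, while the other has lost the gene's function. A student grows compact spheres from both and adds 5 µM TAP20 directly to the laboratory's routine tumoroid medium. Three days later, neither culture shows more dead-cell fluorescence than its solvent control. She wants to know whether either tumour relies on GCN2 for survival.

**1. What should she investigate first?**

She should see whether the medium includes Y-27632, a ROCK inhibitor that can stop GCN2 inhibition from killing core cells. If so, simply repeating the plate repeats the bias. She should wash three-day-old spheres and give each patient's culture four treatments: solvent or TAP20, each with or without Y-27632. Removal alone must leave healthy spheres of similar size and compactness.

**2. What would reveal a hidden response, and in which tumour?**

She calculates integrated density − (object area × mean background) for the dead stain in cores and rims after 72 hours. Core death above matched solvent, arising only without Y-27632, shows masking. The wild-type tumour is the likelier responder, because functional TP53 appears necessary. With little evidence and inconsistent findings among labs, she should test both beside a known wild-type responder.

**3. Would glutamine starvation settle a continuing negative?**

No. Nutrient gradients already let compact spheres respond in rich medium, and GCN2 inhibition may either kill or spare glutamine-starved cells, so that experiment is exploratory. She should establish that TAP20 is active by showing that it prevents starvation from inducing ATF4.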